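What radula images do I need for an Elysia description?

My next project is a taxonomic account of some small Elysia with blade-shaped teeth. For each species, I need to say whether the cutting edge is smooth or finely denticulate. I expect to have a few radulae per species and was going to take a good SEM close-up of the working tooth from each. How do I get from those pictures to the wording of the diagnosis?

Best answer: A diagnosis written from those pictures could say "teeth smooth" about an animal that makes denticles. A single radula of Elysia aowthai can show both kinds of edge, for reasons unknown. There is limited evidence that the working tooth can look smooth while an older one is denticulate. Whether other Elysia vary like this is unsettled, so look in yours.

While each radula is in the SEM, capture the whole ribbon to map positions from the working tooth. Then compare that tooth with the descending ones, without writing them off as worn. If you see two states, say so and figure each with its position. If you see only smooth edges, go on to every clean, undamaged edge visible in either limb, and report how much you covered. It takes just one clear tooth to demonstrate denticles, but several smooth teeth don't demonstrate their absence.

For members of the E. japonica complex, and any species in which you find mixed radulae, build the diagnosis on tooth tips, pericardium, dorsal sinuses and DNA as well.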